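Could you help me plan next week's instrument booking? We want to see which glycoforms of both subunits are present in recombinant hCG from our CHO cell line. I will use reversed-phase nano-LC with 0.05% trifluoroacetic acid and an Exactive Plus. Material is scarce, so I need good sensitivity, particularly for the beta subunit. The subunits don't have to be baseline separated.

Spend the first part of the booking on trifluoroacetic acid (TFA) adducts, which divide each glycoform's signal among several peaks. All Ion Fragmentation (AIF) at 10 eV, the lowest setting, reduces their ratio to the parent roughly tenfold for abundant alpha glycoforms.

Inject one sample without dissociation, with in-source collision-induced dissociation and with AIF, leaving the column and source alone. The in-source option can fail even at full voltage, although the evidence comes from a single setup. Compare parent heights and adduct-to-parent ratios for large, middling and small peaks. Reject any mode that moves the pattern towards fewer sialic acids (291.095 Da each) than the undissociated run shows, because AIF isn't proven to preserve proportions.

For leftover adducts, diluting TFA or mixing it equally with difluoroacetic acid (DFA) won't do. Replace it entirely with 0.05% DFA and leave AIF on. Adducts become mostly undetectable, and beta signal rises roughly six- to twentyfold over TFA without AIF. Reselect charge states, which move up by about one.

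The subunits will partly co-elute, but you can afford that, so make the switch if adducts still interfere.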